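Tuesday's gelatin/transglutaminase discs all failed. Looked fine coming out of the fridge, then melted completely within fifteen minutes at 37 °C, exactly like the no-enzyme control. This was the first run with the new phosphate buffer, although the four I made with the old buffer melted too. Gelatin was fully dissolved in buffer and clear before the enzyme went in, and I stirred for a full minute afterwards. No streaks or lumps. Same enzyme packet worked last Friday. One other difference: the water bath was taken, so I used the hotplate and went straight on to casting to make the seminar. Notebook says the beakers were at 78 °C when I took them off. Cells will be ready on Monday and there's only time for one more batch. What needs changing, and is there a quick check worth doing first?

Almost certainly the hot gelatin killed the enzyme. Transglutaminase is rapidly inactivated above about 70 °C, and gelatin sets in the fridge without it. Both buffers failed, so the new one is unlikely to be responsible.

1. Cool the dissolved gelatin to 37 to 40 °C, measured in the liquid, before adding freshly dissolved enzyme at Friday's dose.
2. First test 1 mL in each buffer, plus a no-enzyme control. Hold at 37 °C and invert periodically for an hour or two. Gelling while warm shows the enzyme works.
3. Cast with a buffer that passes, cure as you did on Friday, and check that a spare disc survives 30 minutes at 37 °C before Monday.

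If neither enzyme tube sets within your usual curing time, repeat with a fresh packet.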